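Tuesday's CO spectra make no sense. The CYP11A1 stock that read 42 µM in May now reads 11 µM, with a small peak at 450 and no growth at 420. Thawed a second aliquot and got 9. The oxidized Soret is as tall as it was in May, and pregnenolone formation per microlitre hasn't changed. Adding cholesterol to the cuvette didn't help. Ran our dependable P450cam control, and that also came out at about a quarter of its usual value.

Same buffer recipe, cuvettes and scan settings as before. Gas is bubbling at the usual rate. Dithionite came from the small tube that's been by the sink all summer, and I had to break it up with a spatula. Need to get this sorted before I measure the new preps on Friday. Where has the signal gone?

Your dithionite has almost certainly gone off. It decomposes in damp air, and caking after a summer by the sink fits that well. Only reduced heme binds CO, so partial reduction gives a small 450 peak without any P420. The unchanged Soret and activity show that your CYP11A1 is fine, and the matching drop in P450cam puts the fault in the measurement.

Get an unopened bottle, or borrow some dry, free-flowing powder, and run P450cam first. Add about 1 mg to a 1 mL sample, mix gently and scan every minute or two until the peak stops growing. For more reproducible dosing, make a 100 mM stock (about 17 mg/mL) in degassed buffer at pH 8 just before use, keep it capped, and add 20 to 50 µL per mL. Don't compensate with more of the old powder, because its acidic breakdown products can damage the enzyme.

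If P450cam returns to its usual value, repeat the CYP11A1, which should read near 42 µM again. It can reduce slowly, so allow 10 to 15 minutes and use the maximum reading.

If fresh dithionite doesn't restore the control, suspect the CO supply, since bubbling shows only that some gas is flowing. Check that the line is on the right cylinder, look for loose or cracked tubing, and bubble a sample for twice as long. If the signal grows, CO delivery was limiting, and another cylinder and line will settle any remaining doubt. A little methyl viologen in a spare portion of buffer also separates the two faults: it turns blue with working dithionite, and fading during bubbling suggests oxygen in the gas.

Before Friday, divide the good dithionite into small, tightly capped vials and store them over desiccant away from the sink. Start that session with P450cam, and remeasure anything quantified with the old tube this summer, because those concentrations may be too low and any turnover numbers based on them too high.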